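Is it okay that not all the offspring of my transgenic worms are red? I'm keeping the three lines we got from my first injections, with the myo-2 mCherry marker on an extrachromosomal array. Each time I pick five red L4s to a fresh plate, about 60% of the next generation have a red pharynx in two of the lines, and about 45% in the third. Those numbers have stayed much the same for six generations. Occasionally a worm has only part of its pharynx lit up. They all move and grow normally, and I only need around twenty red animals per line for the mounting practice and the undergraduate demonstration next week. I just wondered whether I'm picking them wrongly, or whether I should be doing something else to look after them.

Yes, that's completely normal, and you're picking them correctly. Extrachromosomal arrays aren't reliably passed on when cells divide, so only some offspring inherit them. Each line has its own transmission rate, and a steady 45 to 60% over six generations means you have three good lines. The partly red pharynxes are mosaics, in which some cells lost the array during development.

Keep picking five red L4s per plate, favouring those with a fully lit pharynx, and keep the lines separate, since each carries a different array. The main thing to avoid is maintaining them by chunking alone, as non-red worms can gradually take over.

For next week, I'd do this:

1. Set up two seeded plates per line, each with five red young adults, three days before you need L4s and young adults if you grow them at 20°C. Allow about four days if you start from L4s.
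2. If you want similar ages, remove the parents after four to six hours of laying. Even your 45% line should give you enough red animals across two plates, but use ten adults per plate to have plenty of spares.
3. Start another set a day later as a backup, or separately for the demonstration if it falls on a different day.
4. On the day, pick about thirty red animals per line to a fresh plate, since a few always get lost during mounting. Keep some non-red siblings too, as they make a nice negative control for the students.

If you want the lines long term, freeze each from a just-starved plate with lots of red L1s and L2s, and pick red survivors when you thaw them.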